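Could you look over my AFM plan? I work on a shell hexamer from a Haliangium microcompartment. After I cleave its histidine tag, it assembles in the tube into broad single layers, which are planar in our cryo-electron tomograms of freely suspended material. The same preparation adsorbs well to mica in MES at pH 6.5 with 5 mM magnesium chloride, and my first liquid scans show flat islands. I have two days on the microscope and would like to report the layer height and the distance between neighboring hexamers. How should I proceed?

Carry on with the cleaved protein and the magnesium buffer.

Flat islands deserve suspicion when a sheet might bend if it were free to do so. Direct adhesion to mica can apparently press such a sheet flat, and the remedy is to keep a short cationic tag as a flexible tether. Your tomograms, however, show that these sheets are already planar with no surface beneath them. There is no curvature for the mica to conceal, and firm attachment will help you resolve the hexamers.

1. Cleave fresh mica and deposit the protein in the buffer that already works. Adjust the loading in small steps until you have islands separated by bare mica, which will be your height reference.

2. Allow tens of minutes for adsorption, rescanning to judge coverage. Keep the sample wet, and leave out glutaraldehyde because it can disrupt the sheets.

3. Check the scanner's lateral and vertical calibration, then image at the lowest force that gives stable tracking.

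4. Record fields containing island edges. Level each image using only the bare mica, and measure the step from mica to protein. Compare it with the hexamer's structural thickness. A directly adsorbed single layer should be close to that value, whereas about twice the value suggests stacking.

5. Zoom in on ordered regions. Measure from the first center to the last along a row of hexamers, and divide by the number of intervals. Repeat along all three lattice directions, and in upward and downward scans to reveal drift.

6. Analyze each frame separately, since islands can remodel within minutes. Use the second day to repeat the measurements on fresh depositions.

Report the height and spacing with their spread between depositions, state the buffer, and cite your tomograms as the evidence that the sheets are flat in solution.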